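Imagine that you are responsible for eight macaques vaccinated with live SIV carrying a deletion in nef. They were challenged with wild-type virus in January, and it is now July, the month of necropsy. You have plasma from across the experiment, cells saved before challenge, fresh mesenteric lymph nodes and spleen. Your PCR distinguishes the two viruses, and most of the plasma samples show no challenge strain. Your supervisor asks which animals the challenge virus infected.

You might read the answer straight from the PCR, but a virus can enter, make protein and be driven below detection long before July. The key is that your vaccine cannot make full Nef. Finding the missing part, or T cells that remember it, points to the challenge virus, provided the deletion has not been repaired.

Begin by finding the obvious infections. Test serial plasma, tissue DNA and cell-associated RNA for each strain, setting live cells aside. A rise in anti-p27 after challenge supports infection, although a steady titre cannot rule it out.

Next comes the crucial choice of peptides. Take Nef 15-mers overlapping by 11, and discard any covering a fragment the vaccine retains. Incubate node cells with them at 5 µg/ml for roughly 14 hours, adding costimulation and a secretion inhibitor. Label CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

For every cytokine combination, the net response equals the percentage with peptide minus the percentage with medium. Draw your line at 0.01%, and move it up when counts are low or negative controls cross it. Your best controls are vaccinees that were never challenged, backed by your pre-challenge cells.

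Then stain fixed spleen using an antibody restricted to wild-type Nef. Read it blind against uninfected, vaccine-only and challenge-only tissue. You may see diffuse staining with few foci. You may also see nothing in an animal whose T cells respond, which is why you always do both.

Finally, sort your animals. Confirmed challenge viraemia means overt superinfection. Reproducible T cells, staining or trace challenge nucleic acid without viraemia means probable controlled or cleared infection, especially when assays agree. Keep that group separate. Valid negatives everywhere, without an antibody rise, mean no evidence of infection. Gaps or borderline readings leave an otherwise negative animal indeterminate.

This rests on thin evidence, with unknown sensitivity and specificity, so examine your own controls closely. You have proved neither ongoing replication in the trace-only animals nor sterilising immunity in the negative ones.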